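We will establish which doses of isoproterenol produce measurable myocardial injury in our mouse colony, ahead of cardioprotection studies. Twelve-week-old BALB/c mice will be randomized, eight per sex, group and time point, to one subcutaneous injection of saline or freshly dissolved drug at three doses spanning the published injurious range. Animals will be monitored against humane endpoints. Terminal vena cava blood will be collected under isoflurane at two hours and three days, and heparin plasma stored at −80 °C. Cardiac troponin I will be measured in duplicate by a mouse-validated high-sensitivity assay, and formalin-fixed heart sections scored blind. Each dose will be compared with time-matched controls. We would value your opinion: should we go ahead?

The main question is whether our sampling keeps pace with the injury. Subcutaneous isoproterenol acts within minutes, and troponin in mice typically rises within roughly an hour, peaks over the next few hours and largely clears within a day or two. Two hours should therefore catch a strong signal. Necrosis and inflammatory infiltration take roughly one to three days to become obvious, so day three suits histology. Normal troponin alongside visible lesions at that point would be expected, and we do not need mature scar to establish injury.

Next we can compare sample supply with demand. A 25 gram mouse should yield roughly 0.5 to 0.8 milliliters from the vena cava, or about 250 to 400 microliters of plasma, with somewhat less from females. Duplicate wells need perhaps 20 to 200 microliters altogether. Severe injury could exceed a sensitive assay's upper limit, but routine dilution of those samples takes very little extra plasma. The drug oxidizes in solution over hours, which fresh preparation addresses.

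Could something else imitate injury? Vena cava sampling avoids the troponin released by cardiac puncture. A few minutes of terminal isoflurane is brief beside two hours of developing damage, and controls receive it too. Heparin can shift some troponin readings, but modestly beside the manyfold rise we expect, and every group shares that matrix. BALB/c mice can develop spontaneous cardiac calcification, but it lies mainly on the right ventricular surface, whereas isoproterenol mainly damages the inner left ventricular wall and apex. Matched controls will reveal that background.

Finally, strain and sex could shift sensitivity, leaving the lowest dose silent or the highest poorly tolerated. Finding that out is the purpose of the study, and three doses in both sexes with humane endpoints allow for it.

I am fairly confident that these risks are small or already covered, so we should go ahead as planned.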